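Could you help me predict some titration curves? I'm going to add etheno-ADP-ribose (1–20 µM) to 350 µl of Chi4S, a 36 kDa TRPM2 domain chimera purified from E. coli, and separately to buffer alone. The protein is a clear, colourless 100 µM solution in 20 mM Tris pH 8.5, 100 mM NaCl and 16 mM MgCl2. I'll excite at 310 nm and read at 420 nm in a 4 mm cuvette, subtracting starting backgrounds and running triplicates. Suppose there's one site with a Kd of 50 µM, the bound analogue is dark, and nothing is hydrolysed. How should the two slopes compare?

Let's follow one analogue molecule into the cuvette. In buffer it stays free and fluoresces. With Chi4S it meets 100 µM of sites, binding and leaving repeatedly, and should reach equilibrium soon after mixing. Since nothing hydrolyses it, waiting changes little. Early in the titration its chance of being free is 50/(50 + 100), or one third.

Could it be dimmed while free? We have 3.6 mg/ml protein, which might intercept the exciting light. However, protein absorbance has fallen steeply by 310 nm, and a clear, colourless solution should absorb almost nothing at 420 nm. A rough absorbance of 0.01 to 0.03 across 4 mm costs us a few percent, whereas mimicking the binding effect would take a loss of two thirds. Background subtraction won't correct this loss, but it is small.

Once excited, our molecule has roughly 20 nanoseconds to emit. Even with a generous collision rate constant of 10¹⁰ per molar per second, 100 µM protein quenches only about 2% in that time, so collisions cannot compete either.

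Finally, we check whether later arrivals find the sites filling. At 20 µM total, the binding quadratic gives 12.7 µM bound and 7.3 µM free, so most sites remain empty.

We should see a nearly straight protein curve with about one third of the buffer slope. It will bend slightly upwards, with the signal rising from 33% of the buffer value at the start to about 36% at 20 µM, and no plateau, assuming the additions barely dilute the protein.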